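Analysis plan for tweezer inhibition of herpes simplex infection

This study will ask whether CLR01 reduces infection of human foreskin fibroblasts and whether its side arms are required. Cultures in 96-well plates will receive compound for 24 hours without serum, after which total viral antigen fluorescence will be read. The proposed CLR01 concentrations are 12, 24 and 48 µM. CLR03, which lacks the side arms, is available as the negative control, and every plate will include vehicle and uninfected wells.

The customary analysis would divide each CLR01 reading by the reading for an equal dose of CLR03. We will restrict that calculation, because CLR03 can impair these cells above 16.7 µM even though they tolerate 50 µM CLR01. Losing a quarter of the control cells would inflate the ratio by about a third and understate inhibition.

As the onset of toxicity is uncertain, we will first measure MTT signal and nuclear number at 6, 12, 18, 24, 36 and 48 µM under assay conditions. Each compound's range will end at the highest dose up to which both measures remain at least 90% of vehicle.

Specificity will be assessed at equal concentrations inside both ranges, provisionally 12 µM and an added 6 µM dose. Higher CLR01 doses will be reported as 100 × (1 − treated/vehicle), using background-subtracted signals, with concurrent viability measurements. Inhibition confined to those doses will leave the side-arm requirement untested.

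If CLR03 lowers both fluorescence and cell number, we will repeat that pair at a lower concentration, since per-cell normalization cannot remove the effects of stress.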